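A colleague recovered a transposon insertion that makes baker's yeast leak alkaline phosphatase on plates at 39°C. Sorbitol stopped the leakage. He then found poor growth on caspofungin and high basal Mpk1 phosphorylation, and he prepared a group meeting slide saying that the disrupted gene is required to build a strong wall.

The slide could have it backwards, since glycerol-driven turgor against a reinforced wall produces the same traits. He should compare mutant and wild-type lysis in water, following A600 over time with and without 150 µg/ml Zymolyase 20T. He should also measure intracellular glycerol per unit of culture density and retest all three traits after deleting both GPD1 and GPD2. Slow digestion, raised glycerol and rescue together indicate excess pressure. Fast digestion, ordinary glycerol and no rescue would support his claim. Meanwhile, the slide should read "constitutive cell wall stress."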